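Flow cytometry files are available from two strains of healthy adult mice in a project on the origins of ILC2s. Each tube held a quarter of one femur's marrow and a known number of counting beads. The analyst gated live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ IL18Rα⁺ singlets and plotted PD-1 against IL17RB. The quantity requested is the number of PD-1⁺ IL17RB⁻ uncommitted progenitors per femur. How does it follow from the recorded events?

Most people would first scale the gated events by bead recovery, and following the cells through the measurement shows why that works here.

Suppose the femur yields N target cells, of which a fraction f enters the tube. If b of the B added beads are recorded, the cytometer has sampled b/B of that tube. If a fraction r of the targets passes the α4β7 gate, the expected event count is E = N × f × (b/B) × r. Hence N = EB/(bfr), and ordinary scaling assumes that r is near one.

That assumption fails for late ILC2-committed precursors, because α4β7 wanes with the arrival of IL17RB. IL18Rα lasts beyond the onset of ST2, so those cells are counted as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ at any α4β7 intensity.

Here the requested cells are PD-1⁺ IL17RB⁻ progenitors, which are still α4β7-high, so r is close to one. Keep the existing gates. With f = 1/4, calculate N = 4EB/b for each mouse and compare the strains.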